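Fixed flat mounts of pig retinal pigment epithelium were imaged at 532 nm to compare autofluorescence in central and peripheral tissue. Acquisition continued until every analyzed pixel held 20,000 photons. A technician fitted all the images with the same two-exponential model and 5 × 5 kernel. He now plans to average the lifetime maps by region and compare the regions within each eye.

Photon counting is Poisson, so a time bin expecting n photons has a signal-to-noise ratio of √n. In dim recordings, late bins approach zero, which may be why pooling whole cells lengthens fitted lifetimes.

These kernels contain 25 × 20,000 = 500,000 photons, so the slow tail is already well sampled. His plan is sound. He should average τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂) by region and take each eye's difference. Published experience is mixed, and a quick whole-cell refit of one field can verify agreement.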